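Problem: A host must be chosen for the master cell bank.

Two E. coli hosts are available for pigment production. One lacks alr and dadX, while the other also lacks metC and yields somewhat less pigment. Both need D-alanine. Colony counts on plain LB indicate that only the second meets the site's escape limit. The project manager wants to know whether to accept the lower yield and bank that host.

**Action:** Remeasure both hosts on osmoprotective plates before committing. LB probably kills escapees with flimsy walls. Keeping them alive can raise counts by about an order of magnitude and erase the apparent benefit of losing metC, so you could sacrifice yield and still exceed the limit.

**Procedure:** Combine one volume of autoclaved brain-heart infusion (75 g/L) plus agar (20 g/L) with one volume of separately autoclaved sucrose (200 g/L) plus magnesium sulfate (10 mM). Test identical washed samples from independent cultures on this and LB, adding 200 µg/mL D-alanine only for viable counts. Count at 37°C until totals stabilize. Confirm colonies on the selective medium that produced them, and divide by viable cells plated.

**Decision:** Compare each host's higher frequency, with its confidence interval, against the limit. If both fail, consider adding a diaminopimelate requirement, then test each requirement alone and both together.

**Caution:** The effect is known from few strains, so no fixed multiplier replaces measurement. Deleting metC may still help where methionine is scarce, so check persistence in your process waste.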